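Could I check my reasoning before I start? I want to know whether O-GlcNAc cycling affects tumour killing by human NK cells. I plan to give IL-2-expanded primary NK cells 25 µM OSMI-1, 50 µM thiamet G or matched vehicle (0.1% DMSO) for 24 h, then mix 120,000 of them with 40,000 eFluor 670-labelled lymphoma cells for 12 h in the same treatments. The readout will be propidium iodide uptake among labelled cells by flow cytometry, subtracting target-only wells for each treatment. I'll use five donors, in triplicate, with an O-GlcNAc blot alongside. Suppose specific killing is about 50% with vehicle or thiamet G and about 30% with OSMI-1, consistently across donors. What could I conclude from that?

My first thought is whether OSMI-1, which can be toxic at higher doses, simply leaves fewer live effectors. With roughly exponential killing, 50% and 30% correspond to 0.69 and 0.36 lethal hits per target. I would therefore need to lose about half the NK cells, effectively dropping from 3:1 to 1.5:1, and more if killing is saturating. A 10–20% loss would still give roughly 43–46% killing. Counting 120,000 live cells at mixing removes the first 24 hours' losses, and much of the killing should occur in the next few hours. So abrupt, massive death seems unlikely, and I can check PI uptake in the eFluor-negative cells in the same wells.

I also notice that the targets see the drug for 12 hours, against 36 for the effectors. Subtraction handles direct toxicity but not altered susceptibility, so assigning the effect specifically to NK cells would take an NK-only pretreatment and a short assay.

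Provided the blot shifts as expected, I would conclude that OSMI-1 reduces NK-mediated killing, most likely through impaired function, consistent with full cytotoxicity requiring O-GlcNAc transferase activity. Raising O-GlcNAc adds nothing detectable here, which suggests that baseline modification is sufficient and rapid removal is not required.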